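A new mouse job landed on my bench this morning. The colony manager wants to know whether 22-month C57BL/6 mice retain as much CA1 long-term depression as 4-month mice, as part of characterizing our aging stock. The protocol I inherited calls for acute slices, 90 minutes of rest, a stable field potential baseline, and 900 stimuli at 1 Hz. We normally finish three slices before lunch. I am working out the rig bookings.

Finishing before lunch means every train falls within the first few hours after dissection. In rat slices, that is when 1 Hz depression is still emerging, with old tissue lagging behind young. If mice behave similarly, I could mistake a slower start for lost capacity, even with perfectly matched rests. A flat baseline would give me no warning.

My provisional booking is therefore for trains 5–7 hours after dissection, which allows about two slices per rig. However, those numbers come from male rats in one laboratory, and I cannot assume that they suit mice.

I will begin by giving separate slices their train at 3–5, 5–7 and beyond 7 hours, keeping temperature constant and calcium at more than 1.5 times magnesium. For each, I will calculate the percentage fall in EPSP slope from baseline to 30–40 minutes after the train. I will plot both ages against time and test the age-by-time interaction, with slices nested within mice. The main comparison goes wherever both curves have plateaued. If the older mice are still climbing, I will book later.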